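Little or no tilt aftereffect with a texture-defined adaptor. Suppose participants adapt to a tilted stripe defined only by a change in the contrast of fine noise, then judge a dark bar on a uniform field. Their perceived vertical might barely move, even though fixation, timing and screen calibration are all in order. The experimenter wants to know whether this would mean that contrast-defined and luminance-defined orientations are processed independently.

**What to suspect.** The noise disappears when the test begins. With line-induced illusory contours, such a change of background reduces transfer to a bar, even when mean luminance is preserved. Whether matching helps with contrast-modulated adaptors is not established, but finding out takes just one extra condition and its baseline.

**What to do.** Generate noise with the adaptor's grain, mean luminance and average contrast. Leave out the modulation, so that no stripe remains, and draw the bar on top. Retain the uniform field for comparison.

Measure the unadapted point of subjective vertical separately on each background, then repeat with adaptation in counterbalanced blocks. Calculate adapted minus baseline for each, which removes any additive bias from the background. Compare the two aftereffects directly within participants and report both.

**How to decide.** If the aftereffect is larger on noise, conclude that the uniform field understated transfer, and keep the noise condition. If both show a similar shift, report transfer on both. If both are close to zero with narrow intervals, report little or no transfer on either background.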